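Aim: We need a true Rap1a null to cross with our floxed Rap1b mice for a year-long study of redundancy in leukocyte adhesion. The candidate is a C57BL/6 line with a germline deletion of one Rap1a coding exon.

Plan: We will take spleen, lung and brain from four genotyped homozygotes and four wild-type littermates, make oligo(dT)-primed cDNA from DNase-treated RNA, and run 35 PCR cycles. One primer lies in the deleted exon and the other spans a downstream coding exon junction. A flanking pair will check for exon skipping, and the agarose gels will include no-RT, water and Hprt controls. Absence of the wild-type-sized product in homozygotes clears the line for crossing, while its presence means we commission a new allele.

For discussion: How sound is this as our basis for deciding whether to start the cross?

A band would cost us a new allele, so we should ask whether a true null could produce one. The template would need the deleted exon and the downstream junction at their normal spacing. The mutant locus cannot supply that, but a spliced Rap1a message once copied back into another part of the genome could. Such retrocopies are common in mice, and a junction primer cannot exclude them because their exons are already joined. DNase and no-RT controls deal only with their DNA. If one is transcribed, even weakly, 35 cycles could make all four homozygotes look positive while every control behaves.

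That risk is enough to change the rule. We will run the gels as planned, but clone any wild-type-sized product from homozygotes and sequence several clones, since one band can hide several templates. Comparing these with the whole genome should show where they came from. Authentic Rap1a sequence would send us back to check genotypes and contamination. If they all map elsewhere, and the flanking pair shows no plausibly functional skipped message, we start the cross.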